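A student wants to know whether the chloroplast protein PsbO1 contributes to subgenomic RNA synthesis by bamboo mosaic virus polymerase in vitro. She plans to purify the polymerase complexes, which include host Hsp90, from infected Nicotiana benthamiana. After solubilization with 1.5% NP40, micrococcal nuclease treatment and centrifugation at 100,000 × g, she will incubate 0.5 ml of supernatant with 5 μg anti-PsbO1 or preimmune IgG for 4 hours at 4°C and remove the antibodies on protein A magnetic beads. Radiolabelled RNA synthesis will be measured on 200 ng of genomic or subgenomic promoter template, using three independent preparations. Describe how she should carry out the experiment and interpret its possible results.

I start with what differs between the two supernatants. Preimmune IgG matches the four cold hours, dilution and nonspecific bead losses, but anti-PsbO1 also removes whatever is attached to PsbO1, and that loss does not cancel. Could it take out Hsp90? Hsp90 is abundant and serves many clients, so wholesale removal is unlikely. Loss of polymerase-bound Hsp90, or of polymerase itself, should also reduce genomic synthesis, which makes the genomic template a useful control. What it cannot exclude is removal of a distinct subgenomic complex.

I also wonder about antibody capacity. Five micrograms of IgG is roughly 33 pmol, enough for at most about 2 μg of PsbO1, and less if only some is specific. PsbO is plentiful in leaf membranes, so depletion needs measuring.

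I would have her stop the nuclease with EGTA, split each preparation between the two antibodies, and blot input, supernatant and beads for PsbO1, viral replicase and Hsp90, repeating the depletion if necessary. She should assay equal supernatant volumes on each template separately, within the linear time range, with a no-template control. After resolving the labelled products on a gel, she should express each as a fraction of its own preimmune value.

If subgenomic synthesis falls while genomic synthesis, replicase and Hsp90 hold steady, I would read that as support for a selective contribution from PsbO1 or a tightly associated partner. Rescue with recombinant PsbO1 would assign it to PsbO1 itself. If both activities fall, particularly with replicase or Hsp90 on the beads, she may simply have removed polymerase complexes and cannot claim a subgenomic role. If neither falls despite thorough depletion, PsbO1 is probably dispensable in this assay, whereas no change after poor depletion is uninformative.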